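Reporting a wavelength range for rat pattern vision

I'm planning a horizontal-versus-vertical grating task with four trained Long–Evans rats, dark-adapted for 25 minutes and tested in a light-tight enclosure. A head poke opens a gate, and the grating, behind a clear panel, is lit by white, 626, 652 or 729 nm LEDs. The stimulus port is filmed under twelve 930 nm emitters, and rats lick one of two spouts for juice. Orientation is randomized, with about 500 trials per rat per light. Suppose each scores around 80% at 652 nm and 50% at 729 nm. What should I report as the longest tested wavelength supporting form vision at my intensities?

The obvious reading is that 652 nm is the longest tested wavelength supporting form vision. With 500 trials, the 95% interval on each rat's score is roughly ±4 percentage points, so 80% is far above chance, while 50% leaves room for very little discrimination.

That reading would fail if the rats were solving the 652 nm trials with something other than that light. The main candidate is the camera illumination, since twelve emitters are shining on the stimulus port. However, rat photopigments absorb vanishingly little at 930 nm, and those emitters are also on during the 729 nm trials. If they revealed the grating, the rats would score above chance there too. The same argument covers light leaks and any sound or vibration from positioning the grating, while the clear panel prevents whisker contact. Chance performance at 729 nm therefore shows that the cues shared across conditions are not enough to do the task.

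An LED also emits a band of wavelengths, and rat sensitivity rises steeply towards the shorter side. For a typical red LED about 20 nm wide, this shifts the effective wavelength down by roughly 10 nm. The light doing the work is still red, and naming the source by its peak and bandwidth describes the result accurately.

The straightforward reading holds, so report 652 nm, giving each LED's bandwidth and intensity at the grating. You could write: "Dark-adapted Long–Evans rats discriminated grating orientation under LEDs with peak wavelengths up to 652 nm (about 80% correct), but performed at chance at 729 nm. At the intensities used, the limit lies between these two sources."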